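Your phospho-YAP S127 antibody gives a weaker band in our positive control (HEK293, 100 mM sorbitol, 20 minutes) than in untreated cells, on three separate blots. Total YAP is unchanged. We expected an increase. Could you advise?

The likeliest explanation is that 100 mM sorbitol is too mild to be a positive control, and your decrease is real. Around this dose, the osmosensing WNK-OXSR1 pathway can restrain LATS and lower YAP phosphorylation, whereas 200 mM or more activates LATS and raises it. The decrease may not occur in every line or culture condition, so check where the response reverses in your cells.

I suggest comparing 0, 50, 100, 200 and 400 mM sorbitol for 20 minutes, adding a 60 minute sample at the highest dose. Use cells at about 50% confluence in 10% serum, because crowding and starvation raise basal phosphorylation and can hide an increase. Give every well the same medium handling. Fresh serum rapidly lowers phospho-S127, so adding sorbitol in fresh medium while leaving controls untouched could itself explain your result.

Lyse promptly on ice with fresh phosphatase inhibitors, or directly in hot SDS sample buffer, and keep any rinse brief so the cells cannot recover. Block in 5% BSA in TBST. Probe for phospho-LATS1 T1079 as well, with phospho-p38 to confirm the stress worked.

If S127 rises at 400 mM, adopt that as your control. If phospho-LATS1 and S127 fall together at 100 mM, the antibody is probably reporting a true decrease, and CTGF and CYR61 transcripts should rise. If phospho-LATS1 rises while S127 falls, consider the neighboring S128, which NLK phosphorylates during stronger osmotic stress and which could affect S127 phosphorylation or antibody binding, though this is unlikely at 100 mM. Blotting for S397 (also numbered S381), a separate LATS site, would help show whether the effect is confined to that region.

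For a check independent of osmotic stress, compare cells starved of serum overnight with cells given 10% serum for the final hour. The band should be strong after starvation and weaker after serum, and lambda phosphatase treatment should remove it. If it fails those tests, please send us the lot number, dilution and uncropped blots, as the antibody would then be suspect.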